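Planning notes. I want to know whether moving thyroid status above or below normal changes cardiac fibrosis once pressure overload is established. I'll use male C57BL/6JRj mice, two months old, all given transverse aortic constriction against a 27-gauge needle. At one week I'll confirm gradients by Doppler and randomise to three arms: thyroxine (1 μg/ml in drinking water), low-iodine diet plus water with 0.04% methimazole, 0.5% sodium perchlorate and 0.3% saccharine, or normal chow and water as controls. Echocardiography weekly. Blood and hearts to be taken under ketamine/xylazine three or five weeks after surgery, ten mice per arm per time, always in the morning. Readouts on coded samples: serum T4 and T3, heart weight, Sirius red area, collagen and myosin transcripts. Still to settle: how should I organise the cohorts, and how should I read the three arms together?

Surgery and cardiac illness can lower circulating thyroid hormones, so operated controls might not be strictly normal. To spoil the comparison, however, their levels would have to approach those under combined iodine restriction, methimazole and perchlorate. The surgical dip should largely resolve before sampling, and any later fall should be much smaller than that blockade produces. Untreated, constricted mice are the appropriate reference, and serum T4 and T3 will verify separation.

The antithyroid water also supplies saccharine and sodium. At roughly 4 ml daily, perchlorate adds about 4 mg of sodium against roughly 10 mg from chow, well below usual salt loading. Neither that nor the sweetener is likely to rival constriction as a driver of fibrosis. Stored hormone does delay hypothyroidism, so the early harvest represents less than two weeks of full deficiency.

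The design can proceed with sixty mice plus allowance for losses. Operate in blocks containing every arm and both endpoints, randomise within blocks by gradient, and spread each treatment over several cages. Compare each treated arm with its same-time controls, using Sirius red as the primary outcome, collagen transcripts as support and myosin isoforms as evidence of cardiac hormone action. Normalise heart weight to tibia length, since treatment alters body weight. Fibrosis ordered across the three arms indicates a graded relationship, increases on both sides indicate that either departure is harmful, and change in one arm indicates an asymmetric response at these doses. Lower fibrosis means less accumulation, with regression requiring a one-week baseline to establish.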